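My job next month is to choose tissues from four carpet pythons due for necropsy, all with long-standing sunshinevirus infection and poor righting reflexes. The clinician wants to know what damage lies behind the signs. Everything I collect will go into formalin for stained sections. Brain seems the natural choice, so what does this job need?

When would brain let me down? Months into this infection, it yields no virus in routine culture despite its lesions. If I needed an isolate, I would send filtered oral-cloacal swabs with high qPCR loads, plus liver and kidney.

But these tissues are all being fixed for microscopy, so nothing has to grow. I am looking for damage, and the brain is where it appears most consistently. The signs point there too. I will fix each brain, hindbrain included, and request the usual sections.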